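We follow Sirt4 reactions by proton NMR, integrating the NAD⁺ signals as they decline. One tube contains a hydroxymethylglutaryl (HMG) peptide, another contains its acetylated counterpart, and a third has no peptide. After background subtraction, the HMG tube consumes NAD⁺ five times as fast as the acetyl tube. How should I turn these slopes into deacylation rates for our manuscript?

Your fivefold preference may be nearer twofold. With acetyl peptide, Sirt4 spends about one NAD⁺ per deacylation. HMG peptide, despite being a real substrate, additionally triggers unproductive NAD⁺ hydrolysis, inflating the apparent rate roughly 2.5-fold. Your third tube lacks that trigger, so subtracting it leaves the error intact.

Sample both reactions at the beginning and end of the NMR interval, and quantify deacylated peptide by LC-MS with standards. Multiply each slope by its own ratio of product formed to net NAD⁺ consumed. Until then, use 0.4 for HMG, noting that it rests on little evidence.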